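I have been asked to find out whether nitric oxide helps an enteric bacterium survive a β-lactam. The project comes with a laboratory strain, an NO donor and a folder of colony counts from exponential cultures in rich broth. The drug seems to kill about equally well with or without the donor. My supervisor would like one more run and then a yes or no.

My extra run must include the same donor dose in minimal salts with 0.4% glucose. Killing appears to depend on proton motive force, and although NO blocks terminal oxidases, broth may let cells stay energized through fermentation or other electron acceptors. Repeating only the broth experiment could give me a reproducible but misleading no.

I'll grow and treat exponential cells in both media at equal density and aeration. Each gets untreated, donor, drug and combined tubes, plus about 50 µM CCCP with and without drug as my positive control. Neither donor nor uncoupler should kill alone, while the drug must kill well. Survival is final over initial CFU, and protection is log10(combined survival / drug-only survival).

After 15 minutes of NO, I'll read 1 µM DiSC3(5) in buffer containing amino acids or glucose to match the culture. Brighter means more depolarized, judged against untreated and depolarized references.

Greater depolarization and protection in glucose would mean medium-dependent tolerance. If only CCCP protects, I'll examine dose, donor decay and detoxification. The evidence is thin and comes from imipenem, so I'll replicate, record growth and name the medium in my answer.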